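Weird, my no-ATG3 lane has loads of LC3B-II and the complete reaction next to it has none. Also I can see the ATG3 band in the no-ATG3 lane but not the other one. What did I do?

You most likely swapped the two samples, either at loading or by adding ATG3 to the wrong tube. Both the ATG3 band and the LC3B-II turn up in the same lane, so the chemistry is behaving exactly as it should and only the labels are wrong.

There are three ways this usually happens:

- The tubes were mislabelled or loaded in reverse order. Rerun the leftover samples, reading each label as you load. If the pattern now matches the labels, it was a loading slip.
- The gel or image is flipped left to right. Check the ladder and any other recognisable lanes against your notes. This is the quickest thing to rule out, so do it first.
- ATG3 went into the control tube instead of the complete one. The rerun will still look backwards, as it will with mislabelled tubes, and you'll need fresh reactions.

Unless it's simply a flipped image, repeat the pair before using the result, rather than relabelling it. Make one master mix without ATG3, split it into labelled tubes, add ATG3 to one and its buffer to the other, and start both with ATP. Load the ladder on one side only so that the orientation is obvious. There's no reason to remake any proteins, since you've just shown that they work.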